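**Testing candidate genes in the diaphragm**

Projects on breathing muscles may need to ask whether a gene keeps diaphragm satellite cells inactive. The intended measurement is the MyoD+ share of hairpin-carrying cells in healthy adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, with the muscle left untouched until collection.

1. Try titered control RCAS by tail vein in a few tamoxifen-treated mice, with and without TVA. Despite favoring dividing cells, it gives scorable satellite cell labeling in uninjured tibialis anterior. That result varies by laboratory and isn't established for diaphragm.
2. Provide uninterrupted EdU during dosing and several days afterward, since infected cells aren't necessarily resting.
3. Count labeled Pax7+ diaphragm cells at three weeks. Adopt RCAS if they are plentiful enough to score, TVA-dependent and mainly EdU-negative. Otherwise, choose a vector that infects nondividing cells.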